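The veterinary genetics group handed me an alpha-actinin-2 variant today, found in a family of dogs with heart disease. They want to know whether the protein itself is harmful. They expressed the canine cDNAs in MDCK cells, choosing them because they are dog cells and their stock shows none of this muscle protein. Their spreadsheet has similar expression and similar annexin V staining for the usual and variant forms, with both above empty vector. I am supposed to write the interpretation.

What catches my eye is that the usual form kills cells supposedly free of the protein. Kidney epithelial cells have their own alpha-actinins, 1 and 4, which also crosslink actin. Perhaps adding a third is too much, and that injury hides whatever the variant does. I cannot read this tie as evidence of safety.

I'll measure both paralogs and design canine siRNAs against the abundant ones. Cells will get targeting or control siRNA, followed next day by vector, usual form or variant. Depleted vector cells must stay attached and healthy, and harvest blots must show knockdown and even construct expression.

For each independent run, I'll divide the annexin-positive fraction by that of vector with the same siRNA, then test the construct-by-siRNA interaction across runs. If the usual form becomes harmless and the variant still kills, I'll favor a toxic gain of function. Continued killing by both sends me back to depletion and dose.

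This idea has thin support, so I'd want a second siRNA and confirmation in affected dogs' cells against corrected controls.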